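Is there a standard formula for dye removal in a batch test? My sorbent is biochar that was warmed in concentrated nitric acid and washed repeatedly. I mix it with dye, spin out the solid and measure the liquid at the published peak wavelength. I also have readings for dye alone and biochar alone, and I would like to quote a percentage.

Normally you subtract the blank and use 100 × (C0 − Cf)/C0, comparing control and final concentrations, but that assumes an unchanged dye spectrum. Even washed, nitric-oxidized char can release material that seemingly binds dye, pushing its peak around 35 nm redward and probably inflating removal. Blanking removes only that material's color. Scan all three liquids first. Use the formula only if the blank-corrected band matches dye alone in position and shape, within replicate scatter. If it has moved, report the shift and quote no percentage without a separately validated assay.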